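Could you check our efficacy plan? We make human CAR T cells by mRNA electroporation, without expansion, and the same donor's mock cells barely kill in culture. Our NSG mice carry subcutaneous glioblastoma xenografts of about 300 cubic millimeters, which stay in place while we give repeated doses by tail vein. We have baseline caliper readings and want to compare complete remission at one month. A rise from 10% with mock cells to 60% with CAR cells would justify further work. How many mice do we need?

Keep one-month remission as your primary endpoint, and start from about 11 evaluable mice per arm. For 80% power at two-sided 5% significance, the usual approximation is n = 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)². Your remission rates of 0.60 and 0.10 give 10.4. The approximation is optimistic for small groups, so check power for Fisher's exact test and allow for losses.

Remission becomes a poor endpoint when unexpanded human T cells are injected directly into the tiny remnant left by near-total resection. There, even cells without a CAR can clear most tumors, and burden during days 2–8 is the better comparison. Your cells enter the circulation and face an intact, bulky tumor. They have no overwhelming local numerical advantage, so there is no reason to borrow that high control rate or change your endpoint.

Randomize by starting volume to CAR, same-donor mock, irrelevant-CAR and saline arms. Define remission beforehand, measure tumors blind, and monitor for graft-versus-host disease as usual. Then report the CAR-versus-mock difference in remission with its confidence interval.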